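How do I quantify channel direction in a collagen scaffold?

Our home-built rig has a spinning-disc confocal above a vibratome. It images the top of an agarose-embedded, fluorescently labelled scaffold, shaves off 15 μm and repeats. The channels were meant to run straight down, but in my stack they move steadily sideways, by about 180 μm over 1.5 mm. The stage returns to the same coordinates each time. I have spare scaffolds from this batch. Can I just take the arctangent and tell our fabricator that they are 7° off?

Not yet, because straight channels could give you that same stack. You would only need the image to slip 1.8 μm per cut, which you would hardly notice while scrolling. Stage readings cannot reveal a block moving relative to the stage.

In two-photon block-face imaging, such slips can total a few hundred microns, largely along one axis. That magnitude comes from a single setup, and blade pressure is only the suspected cause, but your rig also cuts between images, so it needs checking. Cross-correlating the slices won't settle it, as that tends to straighten the channels whether or not their slope is real.

Embed a spare scaffold with fluorescent agarose beads around it, about 90 μm in diameter and plentiful enough to give a few hundred per image. However you slice a sphere with parallel cuts, the circles are centred on one line perpendicular to the cuts. If the centres wander together, your images have moved.

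After imaging, segment the circles and fit each with a radially symmetric profile for its centre, radius and centre uncertainty σ. Throw out poor fits and unrealistic radii. Match each bead to its nearest neighbour in the next image, and retain those that survive at least one cut.

Every match of bead b between images i and j gives a residual, r = (x_bi − x_bj) − (d_i − d_j). Pin one image at d = 0 and use least squares to obtain every other offset at once, minimising Σr²/(σ_bi² + σ_bj²). Run it again for y.

Leave some beads out so you can verify that they have no shared slant afterwards. Also plot d with error bars against depth to see whether it follows your blade.

Now take arctan[(Δx − Δd_x)/Δz], and its equivalent in y. Provided the scaffold was mounted square, those are the angles to send your fabricator.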